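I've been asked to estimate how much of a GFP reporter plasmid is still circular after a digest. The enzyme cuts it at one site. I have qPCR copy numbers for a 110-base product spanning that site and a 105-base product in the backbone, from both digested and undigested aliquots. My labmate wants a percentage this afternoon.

I'll divide the site-spanning count by the backbone count, then divide that ratio by the same ratio from the undigested aliquot. Multiplying by 100 gives the percentage left uncut.

Short amplicons would undercount opened circles if the breaks could fall anywhere, as with HPV integration, where long tiles must cover the whole vulnerable region. Here the enzyme opens every cut molecule at one known position, between my primers. Each cut therefore destroys the target, and the two assays I already have are enough.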